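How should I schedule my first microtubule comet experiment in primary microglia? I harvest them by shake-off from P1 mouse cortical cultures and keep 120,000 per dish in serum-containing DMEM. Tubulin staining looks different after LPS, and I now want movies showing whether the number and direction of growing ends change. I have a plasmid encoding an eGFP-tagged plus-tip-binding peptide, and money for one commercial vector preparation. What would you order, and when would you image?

Buy single-stranded AAV-DJ, sometimes listed as AAV2/DJ, and image two days after adding it. You may hear that microglia require mRNA, or a specially evolved capsid and five to seven days. Resistance depends on the capsid and the cells' surroundings, however, and cultures like yours express from this standard vector in one to two days. Waiting a week roughly triples the delay.

1. Have your reporter packaged under the CBh promoter. There is no need to trim it for self-complementary packaging.
2. Put the cells on collagen IV-coated glass in DMEM with 10% FBS and 10 ng/mL CSF-1. Arrange to be done within four days.
3. Add 5 × 10^4 vector genomes per cell. Volume equals cells × MOI ÷ titer, so your dish needs 3 µL of a 2 × 10^12 genomes/mL stock.
4. Record five-minute movies two days later. The cells should be uniformly dim, which helps comets stand out. Don't add virus just to brighten them.
5. Run qPCR for Nos2, Ptgs2 and Il1b on untreated, virus-only and LPS-treated dishes. Virus alone should cause no detectable rise, although this panel can miss subtler effects such as interferon responses.
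6. Confirm that labeled cells respond to 5 µg/mL LPS on imaging day. Look for more outward growth within about an hour and a peak in track numbers near four hours.

This approach rests on one lab's work, and others have had mixed luck. The best capsid, optimal dose and exact fraction transduced are unsettled. Before the main experiment, and with every new lot, try the stated dose alongside threefold lower and higher ones. Count green cells and keep the lowest dose giving distinct, trackable comets. Consider mRNA or a specialized capsid if that fails, or if you move to adult, human or serum-free cultures, slices or live animals.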